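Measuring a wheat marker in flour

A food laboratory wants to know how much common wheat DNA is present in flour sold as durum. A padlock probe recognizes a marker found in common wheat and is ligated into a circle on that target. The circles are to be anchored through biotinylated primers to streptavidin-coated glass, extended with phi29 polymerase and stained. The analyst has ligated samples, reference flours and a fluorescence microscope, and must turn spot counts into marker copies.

A count made after amplification in ordinary buffer would misstate the number of circles, and could make adulterated flour look clean. On this surface the products spread into dim patches with several peaks. Many escape detection, while others register more than once. The remedy is to grow them in 15% PEG 4000, which gives roughly one bright, round spot for each captured circle. Compaction oligonucleotides are much less effective and should be omitted.

Begin by binding the circles for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20. About half will attach, whereas drying the sample down leaves almost all undetected. Retain the liquid and wash twice.

Prepare each 50 µl reaction from 27.75 µl of water, 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs and 1 µl of polymerase at 10 U/µl. Incubate in a sealed, humid chamber for two hours at 37 °C and wash twice. Label for ten minutes at 37 °C with 100 nM detection oligonucleotide in the binding buffer plus 10% dextran sulfate. After washing, photograph three or more fields at 20×.

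Multiply the mean field count by the ratio of well area to field area. This total should be close to the number captured, found by subtracting unbound from input circles using digital PCR across the ligation junction. Serial dilutions should give a log-log slope near one from roughly 1 fM to 10 pM, depending on the chamber. More concentrated samples need diluting because their spots merge.

The best PEG concentration is established for only one slide type, so test a new surface at 0, 10, 15 and 20%, judging spot number, brightness and roundness. Finally, use standards of known copy number to calibrate ligation and capture losses before converting spots into marker copies.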